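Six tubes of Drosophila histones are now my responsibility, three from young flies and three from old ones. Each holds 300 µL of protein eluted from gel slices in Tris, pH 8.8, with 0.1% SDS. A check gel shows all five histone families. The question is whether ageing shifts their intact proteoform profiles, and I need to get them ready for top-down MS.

Ordinarily I would strip SDS by acetone precipitation, but at this pH, H1 could vanish from my spectra while artificial +98 Da ladders appear. I cannot count on ice or fast handling to stop that.

Trichloroacetic acid at 25% should keep H1 and leave a pellet that redissolves. That means adding 100 µL of 100% (w/v) solution per tube, icing for 30 minutes, and spinning cold. I will use ice-cold acetone solely to rinse the acidified protein twice, then evaporate it before adding buffer. With so little evidence available, I will rehearse on a standard, watching for H1 and new ladders.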